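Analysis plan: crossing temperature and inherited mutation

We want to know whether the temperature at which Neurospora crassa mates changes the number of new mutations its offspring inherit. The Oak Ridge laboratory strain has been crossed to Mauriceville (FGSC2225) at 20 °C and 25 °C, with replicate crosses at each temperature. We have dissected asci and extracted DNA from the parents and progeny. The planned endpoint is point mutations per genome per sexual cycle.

The endpoint will be calculated for each parental genome separately. Most sexual-cycle mutations come from repeat-induced point mutation (RIP), and Mauriceville, a natural rid mutant, largely lacks it. RIP acts before the nuclei fuse, and a proficient partner should not be expected to rescue it. Pooling would roughly halve both the proficient rate and any absolute temperature effect on it, although the progeny would still show abundant RIP.

1. We will check both parents' rid sequences and test any stock of unknown competence in a pilot cross.

2. We will sequence both parents and all four meiotic products per ascus. Each mutation segregating 2:2 will count once and be assigned to a parent by flanking polymorphisms. The rare 3:1 mutations will be listed separately.

3. We will partition the genome into duplicates (self-alignments above 65% identity over at least 100 bp), their 400 bp flanks, and the remainder. Each class's count will be divided by the fraction of simulated mutations recovered there.

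4. At each temperature, a parent's rate will be its summed corrected counts divided by the number of asci. The primary comparison will use the Oak Ridge rate, once its proficiency is confirmed, without halving it. Mauriceville will be reported separately.

5. We will inspect each genome's signature. Active RIP puts nearly 90% of mutations in duplicates, and about 90% of those are C-to-T or G-to-A changes, mostly clustered on one strand. A few scattered changes, where a hundred or more were expected, suggest deficiency.

6. We will count coding mutations directly, because scaling the total by the coding fraction overestimates them roughly tenfold.

Evidence on Mauriceville is limited, and its defect may be partial, so we will look for residual clusters in its repeats. Proficient strains vary widely, so our conclusions will apply to this Oak Ridge stock until other backgrounds are tested.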